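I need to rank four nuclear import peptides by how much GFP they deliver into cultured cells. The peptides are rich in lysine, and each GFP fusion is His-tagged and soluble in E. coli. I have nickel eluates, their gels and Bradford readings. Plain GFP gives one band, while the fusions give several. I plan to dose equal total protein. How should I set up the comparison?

Only your cationic fusions are impure, which suggests poor nickel capture, perhaps from masked tags. Equal total protein would deliver unequal GFP and distort your ranking. Repurify first, since merely removing nucleic acids may leave the loss unfixed.

Gently mix fresh, unclarified lysates with 0.2% sarkosyl for 15–18 hours at room temperature. Spin, load, wash, elute with imidazole plus 0.2% sarkosyl, and dialyze thoroughly. GFP should stay folded. Experience is limited, so check capture against untreated lysate by blotting. Then verify each fusion's brightness and dose equal moles of target.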